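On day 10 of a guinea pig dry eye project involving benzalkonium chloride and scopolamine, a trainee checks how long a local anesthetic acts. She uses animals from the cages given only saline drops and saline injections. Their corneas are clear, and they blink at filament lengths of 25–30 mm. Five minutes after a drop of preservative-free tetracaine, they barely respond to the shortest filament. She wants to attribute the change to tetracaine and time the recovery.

Question 1. What should she do next?

She should accept the numbness as the anesthetic's effect and time its disappearance today. At fixed intervals, she starts at 60 mm and shortens the filament by 5 mm until two of three touches elicit a blink. The duration is the time taken to regain the pre-drop threshold. A vehicle comparison checks for effects of repeated touching.

Question 2. When would poor responses on day 10 mean something else?

They would in guinea pigs receiving ongoing 0.2% benzalkonium chloride plus scopolamine. Those animals pass through corneal injury and numbness at about that time, then become hypersensitive by about day 21 despite continued dosing. Their early unresponsiveness could be mistaken for drug action, so their pain baseline is taken at three weeks.

Question 3. Why is no such wait needed here?

Her animals received only saline during those ten days, so the source of that injury is absent. Clear corneas and normal thresholds just before the drop support the ordinary interpretation.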